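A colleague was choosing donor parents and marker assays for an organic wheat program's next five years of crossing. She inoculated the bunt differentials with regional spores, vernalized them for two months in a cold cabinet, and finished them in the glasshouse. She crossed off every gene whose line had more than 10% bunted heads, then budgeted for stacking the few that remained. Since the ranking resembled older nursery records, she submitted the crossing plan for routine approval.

The plan may exclude valuable donors. Sustained cabinet cold followed by glasshouse growth can lift field-effective lines above 10% while leaving their order much the same, so the familiar ranking does not validate her exclusions.

Before fixing the budget, she should grow the differentials with that spore batch in replicated, autumn-sown field plots for two seasons, confirming heavy infection in a susceptible check. Only genes repeatedly above 10% there should lose their place. Crossing can begin meanwhile, with genes that failed only indoors flagged and stacked with other effective resistance.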